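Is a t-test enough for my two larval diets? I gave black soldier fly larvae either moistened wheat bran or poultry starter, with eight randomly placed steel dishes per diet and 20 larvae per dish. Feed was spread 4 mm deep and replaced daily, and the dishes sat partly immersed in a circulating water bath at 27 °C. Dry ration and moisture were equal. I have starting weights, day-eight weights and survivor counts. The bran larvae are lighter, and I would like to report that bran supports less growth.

Yes, a t-test on dish values suits this experiment.

Diet comparisons become harder to interpret when larvae live in a large, damp mass of feed. Such a mass traps heat from microbes and larvae, so different feeds can pass through very different temperatures in the same room. Your feed was a 4 mm layer on steel in circulating water, which carries that little heat away as it forms. You can go ahead with the ordinary analysis.

1. Work out mean larval weight for each dish at the start and on day eight. Larvae sharing a dish are not independent, so you have eight replicates per diet.

2. Confirm that starting weights were comparable. Use final weight as the main outcome if that was your plan. If you also want a growth rate in percent per day, calculate 100 × ln(final mean weight / starting mean weight) / 8 for each dish.

3. Plot all sixteen values by diet. Look for entry errors or strong skew, and do not discard a dish merely because it is unusual.

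4. Run a two-sided Welch's t-test, which does not assume equal variances. Give the two means, their difference and its 95% confidence interval alongside the p-value, so readers can judge the size of the effect.

5. Report survival for each diet, calculated per dish as survivors divided by 20. Mean weight describes only the larvae that lived, so include total harvested mass per dish if losses were uneven.

6. Describe the ration, moisture, feed depth, renewal schedule and bath setting in your methods.

If the interval excludes zero in favour of the starter, you can say that bran supported less growth under these conditions. Identifying which property of bran is responsible would take a further experiment, but the comparison of the two feeds stands as it is.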